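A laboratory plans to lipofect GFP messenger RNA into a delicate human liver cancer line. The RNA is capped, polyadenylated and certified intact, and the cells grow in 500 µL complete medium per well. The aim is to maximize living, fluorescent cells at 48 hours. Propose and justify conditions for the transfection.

Model answer: Degraded starting RNA is the obvious worry, but this material is certified intact. The subtler issue is that the cells are alive, and able to respond, throughout a procedure meant only to prepare them. Such responses are easily mistaken for inherent traits. Cartilage cells, for example, accumulate stress proteins while being digested out of tissue, and so misrepresent their state in the joint.

Here, exposure to lipid complexes might provoke death, making the line appear a poor host. With plasmids, much of that death can be caspase-dependent apoptosis, and a pan-caspase inhibitor can increase both viability and the proportion expressing. The benefit is not established for RNA, so it needs testing.

I would add Q-VD-OPh at 10, 30 and 100 µM to triplicate wells 20 minutes before the complexes, retaining it until readout, with matched DMSO and untransfected controls. After pooling detached and adherent cells, I would count fluorescent cells that exclude a viability dye. If the inhibitor increases that number, I would use the smallest dose that achieves the full gain.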